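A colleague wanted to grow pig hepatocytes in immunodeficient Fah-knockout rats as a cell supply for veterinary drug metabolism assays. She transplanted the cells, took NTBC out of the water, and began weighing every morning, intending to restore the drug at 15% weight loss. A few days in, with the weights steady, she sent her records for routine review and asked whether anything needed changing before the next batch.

Restore NTBC now and check ALT and AST. Steady weight cannot exclude severe liver injury in these rats, whatever the donor species, and withdrawal can kill in roughly ten days. For the next batch, rescue by date: starting a week before transplantation, alternate 7 days at 0.2 mg/L with 4 days at 5 mg/L. Even that reduced dose needs its time limit, as nine-day phases may kill about half. Supporting evidence is thin, so check tolerance in untransplanted rats first. Illness or weight loss can justify earlier rescue, but looking well never justifies delay.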